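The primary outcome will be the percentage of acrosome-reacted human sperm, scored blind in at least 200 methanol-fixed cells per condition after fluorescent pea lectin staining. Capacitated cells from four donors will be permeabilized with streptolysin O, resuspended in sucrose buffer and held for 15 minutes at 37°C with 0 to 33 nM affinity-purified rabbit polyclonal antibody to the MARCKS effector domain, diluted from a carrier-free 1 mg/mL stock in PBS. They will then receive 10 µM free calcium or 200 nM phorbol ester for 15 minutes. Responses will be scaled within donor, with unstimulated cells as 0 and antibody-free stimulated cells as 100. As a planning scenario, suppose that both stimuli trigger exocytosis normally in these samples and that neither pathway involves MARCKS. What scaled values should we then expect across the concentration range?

Let's start with what the antibody can do here. Streptolysin O pores admit IgG, so it can reach MARCKS, but in our scenario binding MARCKS has no bearing on either pathway. Any departure from 100 needs another route.

Could the immunoglobulin itself, or its buffer, disturb exocytosis? At about 150 kDa, our 1 mg/mL stock is 6.7 µM, so the top dose is 5 µg/mL, a 200-fold dilution. That is very little protein, and ordinary rabbit IgG is unlikely to disturb fusion at that level. The PBS contributes roughly 0.75 mM salt and 50 µM phosphate, too little to matter osmotically or to precipitate calcium at 10 µM free. No preservative is specified, and even 0.02% azide in the stock would become only about 15 µM. We would probably need far more carryover to shift the response appreciably.

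We might also wonder whether antibodies to a basic effector domain recognise a similar patch on a fusion protein. That is possible, but they would have to occupy a large share of an essential protein, at a functional site, within minutes at nanomolar concentration. With an affinity-purified preparation and no evidence of such cross-reactivity, we shouldn't build it into the prediction.

So we expect values near 100 at every concentration from 0 to 33 nM, for both calcium and phorbol ester, with no dose trend. The antibody-free point is exactly 100 by definition, and the others will scatter on either side. For illustration, if stimulation raises reacted cells from 10% to 30%, counting 200 cells gives a rough standard error of 20 to 25 scaled units per donor, or a little over 10 for the four-donor mean. An isolated 80 or 120 would therefore fit a flat curve, while a consistent decline toward 0 would not fit our scenario.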